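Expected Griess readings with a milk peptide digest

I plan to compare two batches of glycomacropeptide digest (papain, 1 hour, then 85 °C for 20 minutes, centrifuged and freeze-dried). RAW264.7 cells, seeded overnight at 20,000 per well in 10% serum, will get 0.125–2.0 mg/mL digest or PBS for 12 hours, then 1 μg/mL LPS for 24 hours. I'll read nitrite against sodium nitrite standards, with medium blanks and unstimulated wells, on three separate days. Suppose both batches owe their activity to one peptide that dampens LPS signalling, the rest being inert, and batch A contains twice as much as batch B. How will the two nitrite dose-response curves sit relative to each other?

Nitrite reflects the nitric oxide made after LPS induces iNOS, so it should fall as the active peptide's concentration rises. Fewer living cells would also lower nitrite, but that would require the digest to be toxic or to slow growth. You have specified a peptide that dampens signalling in an otherwise inert mixture, and the papain has been heat-treated, so cell loss has no evident cause here.

The response therefore depends only on the peptide dose. Batch A at 0.125 mg/mL should match B at 0.25 mg/mL, and A at 1.0 mg/mL should match B at 2.0 mg/mL. Both curves start from the same LPS plus PBS value and approach the same floor, if your range reaches saturation. Between those limits, A gives less nitrite at any given digest concentration, although not necessarily half as much.

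On a logarithmic concentration axis, the curves will have the same shape, with A shifted twofold to the left (about 0.3 log units), giving it half the IC50 of B.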